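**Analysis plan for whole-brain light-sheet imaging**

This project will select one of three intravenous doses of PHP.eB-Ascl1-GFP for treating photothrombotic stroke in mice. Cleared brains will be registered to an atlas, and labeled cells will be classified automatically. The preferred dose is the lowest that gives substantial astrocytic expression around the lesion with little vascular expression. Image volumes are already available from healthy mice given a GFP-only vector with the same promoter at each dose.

Dose selection will rest on new volumes from stroke mice given Ascl1-GFP itself, at each candidate dose and the intended injection time. The existing volumes will serve only for software development and comparison. Stroke and a transcription factor can each alter the vessels through which the capsid enters, so those images could badly misrepresent the balance of vascular and astrocytic expression. Evidence from other cargo is sparse and cannot tell us the size or direction of any shift with Ascl1. Concurrent injured and healthy GFP-only groups will let us measure it.

Brains will be imaged on days 3 and 7 and at the endpoint to capture transient expression. Automated classifications will be checked in companion sections stained for Ascl1, CD31, NeuN, GFAP, Iba1 and Olig2. Because Ascl1 may change cell identity, astrocytes will carry an independent lineage label.

We will report cells per cubic millimeter and percentages for core, peri-infarct and contralateral tissue, since treatment may change lesion size. Vessels will be called negative only after testing isolated endothelium for cargo RNA and vector genomes.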